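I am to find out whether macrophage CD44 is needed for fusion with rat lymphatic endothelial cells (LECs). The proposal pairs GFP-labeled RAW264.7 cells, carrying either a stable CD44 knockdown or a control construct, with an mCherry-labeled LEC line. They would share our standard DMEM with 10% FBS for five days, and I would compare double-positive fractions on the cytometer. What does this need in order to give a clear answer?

A quick run could say that CD44 makes no difference simply because the control has almost no signal to lose. For at least one rat LEC line, RAW264.7 co-culture in 10% FBS leaves fewer than one LEC in fifty double-positive. Serum-free BSA medium takes that to roughly three in ten over five days. I want that much room to detect a decrease, so BSA will be my default.

I'll seed one macrophage for every 2.5 LECs in 12-well plates, in 1 mL of DMEM with 5% FBS. Once they have attached overnight, I'll wash three times in DPBS and replace the medium with serum-free, low-glucose DMEM plus 1% BSA. That is 10 mg/mL, and the bottle must be low-endotoxin and fatty-acid-free. The cells then stay in it for five days. Frequent feeding or a splash of serum might cost me the effect, so neither goes into the schedule.

Before testing the knockdown, I need to know what the gate contains with our line. Fusion is the likely source of multinucleated two-color cells. But if LECs starve to death, my denominator shrinks and the macrophages have red debris to eat. Gating on live single cells wouldn't remove those macrophages, and I might mistake an effect on engulfment for one on fusion.

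My first plate will therefore hold control co-cultures and LECs alone, each in both media. On day five I'll add Hoechst and a viability dye, count live LECs and double-positive cells per well, and examine 50–100 candidates next to the starved LECs.

Vacuolar red label, or a gain in percentage only, will mean scoring verified hybrids and trying less starvation time or low serum. If the absolute count is higher in BSA, and most candidates show both colors across one cytoplasm with multiple intact nuclei, I'll compare knockdown and control in BSA medium.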